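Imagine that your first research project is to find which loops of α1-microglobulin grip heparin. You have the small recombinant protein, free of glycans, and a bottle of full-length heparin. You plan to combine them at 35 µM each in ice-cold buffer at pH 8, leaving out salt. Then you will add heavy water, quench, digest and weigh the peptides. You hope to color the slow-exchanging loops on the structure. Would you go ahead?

Notice that you have one long chain for every small protein, with no added salt. That mixture can color your whole structure as protected and destroy much of your coverage. Even with two of these proteins per chain, protection is widespread. With five, coverage improves and distinct regions emerge, their 30-second uptake down by around a third to a half. Different labs get different results, so compare all three ratios with protein alone yourself. Make your starting condition 7 µM heparin for your 35 µM protein, and label for 30 seconds.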